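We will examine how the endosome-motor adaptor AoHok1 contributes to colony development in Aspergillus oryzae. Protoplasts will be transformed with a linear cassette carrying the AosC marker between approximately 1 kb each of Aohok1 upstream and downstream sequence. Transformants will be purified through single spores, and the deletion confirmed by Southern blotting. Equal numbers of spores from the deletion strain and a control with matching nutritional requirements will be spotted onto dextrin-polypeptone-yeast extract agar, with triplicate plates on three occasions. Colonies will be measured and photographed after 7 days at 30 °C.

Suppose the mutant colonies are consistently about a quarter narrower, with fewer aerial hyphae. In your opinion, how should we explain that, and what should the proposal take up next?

Let's start with what a Hook adaptor does. It couples early endosomes to dynein, supporting their long-distance traffic along hyphal microtubules. Those endosomes sort membrane cargo and also carry passengers such as peroxisomes. If we remove the adaptor, we expect endosomes to lose much of their movement and collect near the tips. Secretory delivery can continue, so a viable colony with moderately reduced spread and poorer aerial development makes sense.

Could the marker give us the same picture? AosC restores sulfate assimilation, so a mismatch in sulfur nutrition could affect growth. But our control has matching requirements, and polypeptone and yeast extract supply organic sulfur. A residual difference in marker expression is very unlikely to cost a quarter of the diameter on this medium.

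We should also ask whether the strain is what we think it is, since A. oryzae has multinucleate conidia and transformation can introduce other changes. Single-spore purification and a Southern blot showing loss of the wild-type band deal with surviving parental nuclei, which would tend to mask the defect anyway. An unrelated mutation would have to produce this whole phenotype, which is possible but much less likely than the confirmed deletion doing so.

So we should read the result as showing that AoHok1 is needed for normal radial growth and aerial hypha formation under these conditions, most likely through its role in early endosome transport. The proposal should take up that mechanism next. We would reintroduce Aohok1, then image a tagged Rab5 in the control, deletion and complemented strains, expecting apical accumulation and reduced motility in the mutant, with movement and colony form both restored by the gene. From there we can examine peroxisome distribution, apical secretory organisation and amylase secretion, and count conidia per unit area, to learn which consequences of stalled endosomes connect to development.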